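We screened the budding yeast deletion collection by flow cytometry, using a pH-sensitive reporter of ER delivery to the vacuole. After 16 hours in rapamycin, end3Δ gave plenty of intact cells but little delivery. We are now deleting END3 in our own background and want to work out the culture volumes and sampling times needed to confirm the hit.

Consider how the screened cells arose. Losing End3 badly impairs actin patches and growth, so each passage favors suppressors, which can restore fitness while leaving the delivery defect. Library survival therefore reflects the deletion plus any compensation. A remake has only the deletion, so expect extensive death overnight.

With dead fraction d, the mean signal is (1 − d) × live signal + d × dead signal. Volume appears nowhere, so larger cultures cannot help, and gating leaves only selected survivors. You must reduce d by shortening both the time without End3 and the time in rapamycin.

Give End3 and its partner Pan1 auxin-inducible degrons. Apply 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Because delivery is slow, switch to imaging the percentage of Atg11 puncta colocalized with Atg40 at zero and three hours. Vehicle controls and auxin-treated cells without degrons should rise roughly threefold. Save overnight cytometry for milder mutants such as myo5Δ.

Suppression is inferred from growth alone, so compare library and fresh strains at high temperature, and measure d yourself.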